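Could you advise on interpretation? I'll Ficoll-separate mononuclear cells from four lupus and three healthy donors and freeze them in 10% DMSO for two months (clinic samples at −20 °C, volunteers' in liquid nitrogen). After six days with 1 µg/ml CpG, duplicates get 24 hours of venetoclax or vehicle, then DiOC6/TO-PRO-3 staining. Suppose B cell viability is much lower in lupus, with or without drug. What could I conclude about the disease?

Let's draw the two groups side by side and mark where they differ. We have lupus versus healthy, but we also have −20 °C versus liquid nitrogen, and the two divisions coincide exactly.

How much could storage matter? In liquid nitrogen, cells sit below the glass transition, and damaging processes essentially stop. At −20 °C in 10% DMSO, they sit in concentrated, unfrozen solution between ice crystals that keep growing. Over two months, we would expect most to die or be badly injured. That is easily enough to produce the whole difference. Six days with CpG won't erase it, because we start with few healthy cells, surrounded by debris, and any survivors are a selected population. DiOC6 and TO-PRO-3 report mitochondrial potential and membrane integrity without telling us what caused the damage.

Could lupus B cells really survive less well or respond poorly to CpG? They could, but we have no comparison that isolates that effect. Low viability in vehicle tells us the deficit doesn't need venetoclax, and normalizing to vehicle won't rescue the drug comparison, since freezing injury can itself change susceptibility to apoptosis.

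So we could conclude nothing about lupus from this difference, and the likeliest cause is storage at −20 °C. We should use fresh cells from both groups, or freeze both at a controlled rate and keep them in liquid nitrogen, checking viability after thawing and before adding drug. If clinic storage can't change, splitting a healthy sample between the two temperatures would show the damage, but wouldn't recover the disease comparison.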